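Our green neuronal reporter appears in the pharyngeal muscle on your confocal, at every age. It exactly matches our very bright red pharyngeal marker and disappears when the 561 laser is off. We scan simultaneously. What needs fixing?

Switch to sequential scanning. This is almost certainly the red marker bleeding into the green channel, because GFP is essentially not excited at 561 nm, so real reporter expression would remain when that laser is off. Your strain is very unlikely to need fixing.

1. Set up two tracks, one with only the 488 laser and green detector, and the other with only the 561 laser and red detector. Switch by line for live worms to keep the channels aligned. Frame switching is fine for well-immobilized animals and is better if filters must move between tracks.
2. Check the green detection window. Red proteins emit very little in a normal GFP band, so yours may be too wide or use a long-pass filter. Set it to about 500 to 540 nm, and collect red at about 580 to 650 nm.
3. Turn down the 561 power until the pharynx no longer saturates. A very bright marker needs little excitation, and even a small leak can rival a dim neuronal signal.
4. Confirm with a worm carrying only the red marker, imaged at your final settings. Its pharynx should look no greener than that of a nontransgenic worm. A green-only animal, if available, will confirm the true neuronal pattern.

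If the ghost survives sequential scanning, check that 561 is really off during the green track, as reused settings can leave both lasers active. If you must scan simultaneously, for example for fast dynamics, use the narrow window and low 561 power, then remove any remainder by linear unmixing with single-color controls.

If the red marker only identifies transgenic animals, the simplest option is to leave 561 off while acquiring. Your existing images may still serve for anatomy away from the pharynx, but retake any used to measure head neuron intensity. The nerve ring wraps around the pharynx, and changes in marker brightness with age could look like changes in your reporter.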